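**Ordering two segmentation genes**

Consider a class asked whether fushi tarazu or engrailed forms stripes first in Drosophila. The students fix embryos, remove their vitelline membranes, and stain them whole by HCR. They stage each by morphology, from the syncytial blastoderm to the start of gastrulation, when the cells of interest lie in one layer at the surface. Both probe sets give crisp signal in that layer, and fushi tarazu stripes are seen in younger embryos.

Before reading a sequence from stained embryos, ask whether the preparation could have concealed one gene's early expression. This is a real concern for scarce transcripts in dense tissue, such as the mesenchyme of the mouse face. There, a fixed whole mount may stay blank despite added probe and good staining elsewhere, and timing should rest on fresh-frozen sections.

The fly blastoderm presents no comparable obstacle. Its expressing cells form an exposed surface layer, and both transcripts are readily detected there. Whole mounts are the appropriate preparation, with the advantage of displaying the stripe pattern in a single specimen.

The analysis follows the standard course. Sort the embryos by nuclear density, progress of cellularization and the first movements of gastrulation. Image several from each group under constant settings, and score each gene for stripes that exceed the background of embryos given no probe. Record the youngest group in which each pattern is reproducible. The class may conclude that fushi tarazu stripes are detected first, with a precision set by the width of its staging groups.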